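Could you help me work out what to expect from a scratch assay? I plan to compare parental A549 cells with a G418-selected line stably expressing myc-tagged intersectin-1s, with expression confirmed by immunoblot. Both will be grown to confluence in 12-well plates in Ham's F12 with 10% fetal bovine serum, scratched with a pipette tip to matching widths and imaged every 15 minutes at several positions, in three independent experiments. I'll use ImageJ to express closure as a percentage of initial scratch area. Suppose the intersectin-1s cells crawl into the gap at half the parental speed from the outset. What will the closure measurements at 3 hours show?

I'll start with what a scratch assay relies on. It was developed for adherent monolayers that stay attached when wounded and advance from a clean edge, so that lost gap area tracks distance travelled. A549 cells fit that description. With matching starting widths, percentage closure should be proportional to edge speed until the edges meet.

My first concern is division, since these cells are in 10% serum and a selected line could grow at a different rate. But A549 cells double roughly once a day, so 3 hours adds at most about 9% to cell number, and less at confluence. Any difference between the lines would be a fraction of that, mostly behind the edge, where it adds crowding more than immediate advance. It could matter at 24 hours, but is very unlikely to hide or mimic a twofold speed difference this early.

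I also wonder whether they will have moved far enough to measure. At a rough parental speed of 10 µm per hour per edge, a 500 µm gap narrows by 60 µm, or 12%. Half that speed gives 30 µm, or 6%. Those changes are modest but resolvable when the same fields are followed every 15 minutes, although an initial lag would shrink both.

So I expect the intersectin-1s cells to show about half the parental closure at 3 hours, roughly 6% against 12% in this example, with both scratches still mostly open. The absolute values will depend on width and speed, but the ratio should be near 0.5 and reflect migration.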